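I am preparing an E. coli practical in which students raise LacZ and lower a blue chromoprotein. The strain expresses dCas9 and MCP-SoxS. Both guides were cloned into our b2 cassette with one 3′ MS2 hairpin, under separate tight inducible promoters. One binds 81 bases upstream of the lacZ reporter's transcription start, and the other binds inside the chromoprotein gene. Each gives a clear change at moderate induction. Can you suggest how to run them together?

Go ahead with the strain you have. Trouble in combined experiments tends to arise when an MS2 scaffold RNA shares dCas9 with a plain sgRNA. The plain guide apparently loads more readily and can take away most of the activation, even when it targets nothing. Both of your guides came from the same b2 cassette, so that imbalance is absent. Leave the hairpin on the repressing guide, since binding inside a gene still blocks transcription when SoxS is recruited.

Have students grow replicate cultures with no inducer, each inducer separately and the two together, using your current doses. Harvest at similar densities, assay LacZ activity and measure blue pigment, normalising both to cell amount. Compare each with the uninduced culture. The double induction should give more LacZ and less blue.

Include the customary nontargeting control in the repressing cassette. Findings on guide interference vary among labs, and any guides can saturate dCas9 if overexpressed, so confirm that inducing this control leaves LacZ activation steady. Then interpret the changes as ordinary activation and repression.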